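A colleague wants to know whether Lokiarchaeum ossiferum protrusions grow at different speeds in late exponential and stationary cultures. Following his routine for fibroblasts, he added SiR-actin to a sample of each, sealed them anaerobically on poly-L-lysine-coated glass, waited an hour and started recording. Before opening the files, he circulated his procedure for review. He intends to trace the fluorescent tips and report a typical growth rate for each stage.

Replace SiR-actin with the original SPY650-FastAct before repeating anything. SiR-actin serves well in fibroblasts but hardly stains this organism, so faint movies would say little about its actin. FastAct_X has the same weakness here, whatever its advantages in animal cells. The original probe does show the cell bodies and their active protrusions. Use it at a thousandfold dilution and extend the wait to at least three hours, since shorter incubations have not been validated.

The next most important change is to take the growth rates from dye-free samples. Expect FastAct to reduce protrusion speed by around half. That figure is tentative and should not be used as a fixed correction for both culture ages. Split each culture, use the stained portion to see where actin is, and film the other by phase contrast. After aligning on the cell body, read length change per minute from kymographs. Compare the two ages using unstained values, and state each culture's stained-to-unstained ratio.

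Finally, omit the poly-L-lysine from every chamber, because the coating itself slows protrusions and migration.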